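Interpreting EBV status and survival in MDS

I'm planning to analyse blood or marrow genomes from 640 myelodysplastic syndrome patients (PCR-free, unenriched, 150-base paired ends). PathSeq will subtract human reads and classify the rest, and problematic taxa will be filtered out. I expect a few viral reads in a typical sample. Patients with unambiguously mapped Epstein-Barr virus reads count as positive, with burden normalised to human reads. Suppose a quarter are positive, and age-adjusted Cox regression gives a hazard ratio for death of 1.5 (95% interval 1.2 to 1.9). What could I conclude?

The obvious reading is that patients with detectable EBV DNA have about a 50% higher hazard of death than others of the same age, with an interval of roughly 20% to 90%.

Could so few reads make that misleading? Misalignment is unlikely to create many positives, because human sequence is subtracted and unambiguous 150-base paired reads are highly specific. Chance sampling will miss low-level carriers and make individual burdens imprecise. Most adults carry EBV, so your positive quarter is essentially a group enriched for higher viral load. However, random detection near the threshold mixes the groups and tends to pull the hazard ratio towards 1. To manufacture the association, the errors would have to track survival, and nothing described suggests that they do.

The association therefore holds: detectable EBV is a marker of poorer survival in this cohort, independent of age. It does not establish that EBV causes the deaths or adds to standard risk scores, since more severe disease or weaker immunity could raise both viral load and mortality.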